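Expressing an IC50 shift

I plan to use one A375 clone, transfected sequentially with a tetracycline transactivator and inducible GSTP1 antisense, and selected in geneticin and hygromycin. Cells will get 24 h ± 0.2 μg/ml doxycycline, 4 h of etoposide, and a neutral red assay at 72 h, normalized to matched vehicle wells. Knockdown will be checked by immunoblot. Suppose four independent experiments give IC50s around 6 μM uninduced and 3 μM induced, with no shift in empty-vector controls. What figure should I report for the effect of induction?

Let's put 6 μM over 3 μM on the board, then ask whether anything besides the knockdown could have made that ratio.

We start with the two transfections, geneticin, hygromycin and cloning. These could leave us with a line whose efflux pumps, glutathione levels or topoisomerase II differ from those of parental A375. However, both arms come from the same clone, split only a day before treatment, so they share that history and any residual antibiotic. It could affect the absolute IC50 and how widely the result applies, but it cannot by itself produce a difference upon induction.

Next comes doxycycline, the one reagent that differs between arms. It can inhibit mitochondrial translation and slow growth, but 0.2 μg/ml for 24 h is a mild exposure. It would need to double sensitivity to explain our result, and the empty-vector controls show no shift. Any tetracycline in the serum would cause leaky antisense expression and narrow the gap, while the immunoblot tells us what difference we actually achieved.

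Then we have the solvent, plastic, washes and dye. Etoposide's solvent, its binding to serum or plastic, and cell loss during washing should be the same in both arms. Neutral red depends on acidic lysosomes as well as cell number, but matched vehicle wells cancel any baseline change in uptake, and the dye goes on days after the drug is removed. None of these offers a credible twofold bias.

So we report an approximately twofold sensitization to etoposide on induction in this clone, with the IC50 falling from about 6 to 3 μM, equivalent to a 50% reduction. We calculate the uninduced-to-induced ratio within each of the four experiments and give the geometric mean with its 95% confidence interval, alongside the empty-vector ratio of about one and the measured knockdown.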